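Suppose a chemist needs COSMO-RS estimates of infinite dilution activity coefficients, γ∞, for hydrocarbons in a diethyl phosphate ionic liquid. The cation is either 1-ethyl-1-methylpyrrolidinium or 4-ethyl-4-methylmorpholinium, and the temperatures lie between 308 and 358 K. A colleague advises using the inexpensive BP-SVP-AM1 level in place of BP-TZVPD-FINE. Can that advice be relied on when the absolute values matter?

Yes, it is the right starting point, although its hydrocarbon values run low. FINE overshoots by about tenfold for C7–C10 n-alkanes and four- to sixfold for cycloalkanes and alkenes. BP-TZVP falls even further below measurement than BP-SVP-AM1 does. Over a chemically varied set, expect the cheap level to be off by about a factor of two, and FINE by about three. The advice does not extend to methanol, ethanol or small ketones, which FINE handles best.

Because laboratories differ in their findings, confirm the choice on your own installation. Collect measured γ∞ for two or three members of each solute family and predict them at all three levels. Prepare both ions and solutes to suit each parametrization, which for BP-SVP-AM1 means AM1 geometries followed by BP/SVP COSMO single points. If the ions are separate components, halve γ∞ unless the program has already converted it to the ion-pair basis.

Score each family by the root mean square of ln(predicted/measured). Adopt the lowest-scoring level, or use measurements if even that one exceeds your tolerance.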